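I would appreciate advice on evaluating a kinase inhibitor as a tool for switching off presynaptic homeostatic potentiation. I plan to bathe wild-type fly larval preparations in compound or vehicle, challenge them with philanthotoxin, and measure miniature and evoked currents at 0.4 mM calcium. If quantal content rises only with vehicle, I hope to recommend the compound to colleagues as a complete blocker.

A recommendation based on that result could hand your colleagues a blocker that fails in physiological saline. Certain genetic disruptions of an endosomal pathway abolish larval potentiation in low calcium yet allow it at 1.5 mM. In the whole-animal mutant, induction persists while expression depends on the calcium present during recording. That evidence is genetic, so treat it as grounds for checking your compound.

Run inhibitor and vehicle at 0.4 and 1.5 mM calcium, each with and without a 10-minute exposure to 15 μM philanthotoxin. Hold inhibitor dose, magnesium and recording technique steady. HL3 containing 10 mM magnesium, with two-electrode voltage clamp, will serve.

Estimate quantal content from the ratio of mean evoked to mean miniature current. Compare each challenged group with its toxin-free partner, so that effects on baseline release are not mistaken for effects on compensation. A fully compensating synapse answers halved miniatures with doubled release.

Recommend the compound as a blocker over 0.4–1.5 mM only if it prevents potentiation at both concentrations while the vehicle groups compensate.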